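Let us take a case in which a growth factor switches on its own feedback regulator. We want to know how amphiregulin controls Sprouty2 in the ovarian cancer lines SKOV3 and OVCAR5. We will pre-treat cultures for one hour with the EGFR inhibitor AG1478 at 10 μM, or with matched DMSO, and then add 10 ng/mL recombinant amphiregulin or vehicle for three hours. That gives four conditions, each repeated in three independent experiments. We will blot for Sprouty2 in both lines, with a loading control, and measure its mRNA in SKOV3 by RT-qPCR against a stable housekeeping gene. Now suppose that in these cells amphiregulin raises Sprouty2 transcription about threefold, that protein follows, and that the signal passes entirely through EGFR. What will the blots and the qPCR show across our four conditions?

We begin with the order of events. Amphiregulin activates EGFR, the receptor drives Sprouty2 transcription, and the new message is translated. Three hours is enough for both mRNA and protein from such a rapidly induced gene to accumulate. AG1478 occupies the ATP site of the receptor's kinase, and an hour of pre-treatment puts that block in place before the ligand arrives.

We might hesitate over 10 μM, which is far above the concentration needed to inhibit EGFR and can affect related kinases. That would matter if we were trying to exclude a second receptor, but here the whole signal passes through EGFR, so the generous dose simply makes the block essentially complete. The inhibitor-only cultures show any effect on the baseline, which may dip if the cells supply some EGFR ligand of their own.

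Setting DMSO plus vehicle to 1, we therefore expect SKOV3 mRNA to reach roughly 3 with amphiregulin, to sit at or somewhat below 1 with AG1478 alone, and to stay at that same low level with AG1478 plus amphiregulin. The blots of both lines will follow this pattern, with even loading controls, although the protein need not rise exactly threefold. We will see one clearly stronger Sprouty2 band, in the lane given amphiregulin without inhibitor, and AG1478 will abolish that induction.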